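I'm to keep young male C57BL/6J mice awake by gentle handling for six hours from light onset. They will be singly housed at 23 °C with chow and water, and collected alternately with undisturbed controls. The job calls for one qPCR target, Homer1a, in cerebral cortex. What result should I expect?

Time of day is the obvious worry, but alternating the collections takes care of it.

What gives me pause is that the treatment could change energy balance along with sleep. Mice handled this way can lose about 5% of their weight beside a full hopper, or eat far more than usual. Labs differ, so anyone studying an energy-sensing tissue should check intake and time-matched weight, then add a fasted sleeping group if weight falls, or equalise food if intake rises.

To mislead me, though, that second change has to move my readout. Mine is Homer1a in cortex. Under these conditions fasting alone doesn't shift it, and removing food doesn't alter its response to deprivation. My mice may well get lighter, but hunger wouldn't account for a difference in this transcript.

I expect Homer1a to be higher in the handled mice, as is usual after extended waking. I'll run the two groups as planned, leave the chow in, and compare them directly.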